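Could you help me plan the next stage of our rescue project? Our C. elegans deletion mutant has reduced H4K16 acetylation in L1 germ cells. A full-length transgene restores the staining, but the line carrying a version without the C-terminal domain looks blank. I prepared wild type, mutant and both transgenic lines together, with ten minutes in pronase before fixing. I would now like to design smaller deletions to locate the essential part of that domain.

Hold off on cloning until you know that antibody can enter the blank line. Strains without any known cuticle problem can need 7 minutes of pronase or 15–30, and the odd one never opens in that window. At ten minutes, a slow line would look just like failed rescue. Pilot all four, then restain as follows.

1. Collect matched L1 pellets. About 5 µL is enough, and 40 µL is the maximum. Bigger pellets seem to digest faster.
2. Wash with water and add 200 µL freshly thawed SDS-DTT (20 mM HEPES pH 8.0, 0.25% SDS, 200 mM DTT, 3% sucrose) for exactly 2 minutes. Dilute with 800 µL egg buffer, spin for 1 minute at 16,000 × g, and give five egg buffer washes.
3. Add 100 µL of 15 mg/mL pronase E in egg buffer at room temperature. Draw through a 25-gauge needle a few times every minute.
4. Judge each line separately, because this step decides whether the comparison is fair. Check 1–2 µL under the dissecting microscope every few minutes, and end digestion at the first rise in fragments and single cells. Most cells must stay beside their neighbors.
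5. Quench immediately with 900 µL L-15 containing fetal bovine serum and log the time. Spin for 3 minutes at 1,300 × g, wash twice in that medium, fix and stain.
6. Confirm somatic staining. Within single slices, divide each germ nucleus's mean signal by that of the closest somatic nucleus, and average per animal. This requires that the constructs leave somatic acetylation unchanged.
7. Since the timing guidance is informal, see whether ratios drift with digestion time among replicates of one line.

If the truncation line survives 30 minutes intact and stays blank, the assay has failed, and you should try an independently made line. Design finer deletions only if its somatic nuclei stain and its ratio remains mutant-like.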